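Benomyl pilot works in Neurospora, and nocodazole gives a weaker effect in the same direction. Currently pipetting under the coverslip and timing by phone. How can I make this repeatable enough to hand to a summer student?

Replace the pipetting with a simple flow chamber and let the acquisition software keep time. A commercial channel slide is easiest for a beginner. Load a fixed number of conidia, let them germinate and attach in Vogel's medium, and exchange about five channel volumes for each treatment. Coat with concanavalin A if germlings wash away. If you need mature hyphae, invert agar blocks of a standard size onto a fixed volume of drug medium instead, accepting that you lose the same-cell baseline.

Make benomyl the standard treatment at your pilot dose, and keep nocodazole as an occasional cross-check. Its weaker effect may be underdosing, since clearing microtubules quickly can take about 350 µM in Podospora. Neurospora may differ, so titrate against tagged tubulin before fixing that dose, using a 33 mM stock (about 1% DMSO at the top). Freeze single-use stocks in DMSO, 1000-fold for benomyl, dilute into warm medium just before use, and run a matched DMSO control every session.

Save one acquisition program, for example five minutes of baseline, a prompt to exchange, and twenty minutes of treatment. Run dye through once to measure the delivery delay, so that time zero means drug arrival.

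Write a one-page protocol fixing culture age, temperature, imaging settings and exclusions, such as tips that weren't growing at baseline. Include example movies of good and bad runs, and code the tubes for blind scoring. Then watch the student follow it without help, and fix the text wherever they hesitate. They're ready when they reproduce your benomyl effect on three separate days.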